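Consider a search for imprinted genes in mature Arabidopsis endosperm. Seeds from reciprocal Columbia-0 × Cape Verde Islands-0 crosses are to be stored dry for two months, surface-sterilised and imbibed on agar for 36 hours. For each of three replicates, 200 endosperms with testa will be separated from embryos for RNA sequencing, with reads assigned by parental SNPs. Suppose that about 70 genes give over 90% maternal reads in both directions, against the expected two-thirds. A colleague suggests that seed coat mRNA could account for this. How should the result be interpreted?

The testa is maternal tissue, but in a mature Arabidopsis seed it is dead. Its cells die during maturation and their RNA is largely degraded, so imbibition cannot restart transcription there. To lift a gene from two-thirds to over 90% maternal reads, the testa would have to supply more than twice as much of that transcript as the living endosperm, which is implausible for these remnants. The colleague's concern would be serious in developing seeds, where the coat is alive and rich in RNA. Here, the roughly 70 genes can be read as maternally expressed imprinted genes of the endosperm, with the reciprocal crosses excluding a simple preference for one accession's allele.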